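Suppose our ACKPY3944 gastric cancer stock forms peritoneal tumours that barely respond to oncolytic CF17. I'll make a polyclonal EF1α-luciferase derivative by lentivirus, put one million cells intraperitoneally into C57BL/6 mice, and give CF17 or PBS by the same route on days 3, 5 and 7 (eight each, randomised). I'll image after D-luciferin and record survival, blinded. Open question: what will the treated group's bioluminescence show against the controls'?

Firefly luciferase needs ATP, oxygen and luciferin, so the light comes from living labelled cells. EF1α drives steady expression, which makes abdominal photon flux a reasonable measure of viable tumour burden. For CF17 to lower that signal for long, it must kill tumour cells or restrain their growth, directly or through an immune response.

The point to weigh is whether the labelled derivative will still behave like the stock. A single clone could happen to be unusually sensitive to the virus, but a polyclonal pool averages over many cells and insertion sites and should retain the parent's poor response. Luciferase is also a foreign antigen in immunocompetent mice, and could slow growth somewhat. Both arms carry it, however, so a gap would require CF17 to turn that recognition into effective tumour rejection. That is conceivable, but C57BL/6 mice commonly support luciferase-labelled tumours, and there is little reason to expect such a change in a tumour that the virus barely affects to begin with.

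I therefore expect the treated group's bioluminescence to rise much like the PBS group's, with overlapping values and at most a small or brief dip around the doses on days 3, 5 and 7. Survival should also be similar. With eight mice per arm and the usual severalfold variation in peritoneal signal, a slight benefit would probably go undetected.

I'll take a baseline image before the first dose, keep the luciferin dose and imaging delay fixed, and compare log total flux over time using the same abdominal region. Late ascites can dilute luciferin and attenuate light, so the main comparison will use time points before marked distension or loss of animals. Two rising, overlapping curves would be an accurate report that this tumour responds poorly to CF17.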